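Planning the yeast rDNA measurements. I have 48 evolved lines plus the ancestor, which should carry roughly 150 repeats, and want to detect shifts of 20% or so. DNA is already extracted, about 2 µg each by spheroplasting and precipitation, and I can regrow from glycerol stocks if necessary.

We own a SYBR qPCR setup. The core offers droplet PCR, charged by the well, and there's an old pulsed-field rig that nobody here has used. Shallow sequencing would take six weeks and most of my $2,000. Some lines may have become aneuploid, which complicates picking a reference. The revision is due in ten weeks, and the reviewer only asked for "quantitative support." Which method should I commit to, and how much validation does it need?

I'd commit to droplet PCR on the DNA you have. A 20% shift is only about 0.3 qPCR cycles, uncomfortably close to SYBR noise, whereas droplets can usually give 5 to 10% precision. Sequencing leaves little time or money for a second attempt, and pulsed-field gels need fresh plugs and an unfamiliar rig.

The main difficulty is the 150-fold difference between targets. Digest the DNA with an enzyme that cuts within every repeat but outside your amplicons, so the copies partition independently. With EvaGreen, start at about 0.2 ng per well for single-copy references and a hundredfold dilution of the same digest for an 18S or 25S target. Quantify by Qubit, since these preps carry RNA, and dilute in generous volumes with carrier, because dilution error goes straight into your ratio.

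For aneuploidy, use two references on different large chromosomes, one of them on XII outside the array. That one gives repeats per array, while the other gives repeats per genome equivalent. If they disagree by more than about 15%, add a third chromosome to see which changed.

Two independently diluted rDNA wells and one well per reference come to about 200 wells, or 250 with validation and controls. Get a quote first. If that's too much, ask about duplexing each reference with rDNA using probes, at about 0.005 ng per well. That halves the wells, at the cost of noisier reference counts.

Validation can be modest. Run three independent ancestor digests on two days, plus a twofold dilution series, and look for a proportional response and a CV below about 7%. Then include the ancestor on every plate and report changes relative to it, with confidence intervals. Regrow and retest the five or six lines that carry your conclusion, keeping outgrowth short because repeat number drifts.

Allow two weeks for the pilot and three for measurements and confirmation. That should amply meet a request for quantitative support.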